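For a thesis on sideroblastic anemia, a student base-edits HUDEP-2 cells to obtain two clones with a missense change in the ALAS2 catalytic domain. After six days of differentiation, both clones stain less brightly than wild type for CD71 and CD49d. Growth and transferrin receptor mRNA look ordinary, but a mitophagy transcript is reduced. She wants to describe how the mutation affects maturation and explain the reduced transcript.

**Question 1. Do two markers in two clones show that the mutants are further along?**

They do not. The markers were calibrated in normal differentiation, and heme-deficient, iron-loaded erythroblasts can lose both while being less mature. CD49d seems independent because it is not classically regulated by iron, but one perturbation can shift both proteins in every clone. Healthy growth offers no protection. For now, she can say only that the markers are lower and may not track maturation in these cells. Evidence for the reversal is confined to one residue in one line, and its cause is unsettled, so she cannot assume a lag either.

**Question 2. Which experiments should determine her conclusion?**

Morphology matters most. She should code May-Grünwald-Giemsa cytospins and tally the proerythroblast, basophilic, polychromatic and orthochromatic stages. Shrinking cells and condensing nuclei are better guides than color, which depends on heme. An excess of early forms indicates impaired maturation.

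She should also examine cultures with and without 100 µM sodium ferrous citrate, using Prussian blue and a labile iron probe. A ring sideroblast requires at least five granules around at least one-third of the nucleus. Her ordinary receptor mRNA does not exclude iron loading.

Because morphology is imperfect, she should then bypass ALAS2 with 1 mM 5-aminolevulinic acid during differentiation and score again. Increased heme, more late forms and fewer rings together support heme deficiency as the cause. Her thesis should state any disagreement with flow, and any claim about rate needs several time points.

**Question 3. If the mutants are younger, how can she tell whether that explains the transcript?**

She should harvest wild type sooner, perhaps on day 4.5, and verify on slides that it is no more mature than the day 6 mutants. Sorting on CD71 or CD49d would bring the bias back. If the transcript is still lower in the mutants, delay alone is an unlikely explanation. A later protein or functional assay would need the same control afresh.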